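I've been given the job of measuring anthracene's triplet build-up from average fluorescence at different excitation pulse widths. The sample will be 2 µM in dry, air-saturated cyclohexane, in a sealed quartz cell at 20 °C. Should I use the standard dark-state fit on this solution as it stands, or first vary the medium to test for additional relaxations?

Evaporation would ordinarily be the worry with cyclohexane, but the cell is sealed.

I am assigning a brightness change to one state, which is risky whenever light shifts another equilibrium at a similar pace. Tryptophan in unbuffered acid shows the danger: its fluorescence grows over 0.5–10 µs and conceals the triplet, probably through slow protonation changes, unless about 40 mM buffer is added.

That explanation requires a group that gains or loses a proton, and a partner to trade with. Anthracene has no such group under these conditions, and dry cyclohexane neither donates nor accepts protons. There is no protonation balance to disturb. I'll measure the solution as it stands at several irradiances and use the standard fit.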